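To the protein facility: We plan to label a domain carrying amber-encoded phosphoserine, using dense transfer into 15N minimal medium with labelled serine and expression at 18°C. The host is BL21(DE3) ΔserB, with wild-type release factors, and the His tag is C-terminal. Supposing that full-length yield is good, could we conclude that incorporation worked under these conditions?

Thank you for the details. You would be inferring a mechanism from its end product, which is unsafe whenever a backup can make that product too. In hosts lacking release factor 1, near-cognate tRNAs provide such a backup, and dense labelling can yield abundant full-length protein that mostly never contained phosphoserine.

For that backup to take over, the amber codon must be left without its normal terminator. Your strain retains release factor 1, so failed incorporation mostly ends the chain, and those fragments lack your tag. Poor incorporation would show up as poor yield.

A good yield would therefore be reasonable evidence that incorporation worked. High-density labelling is appropriate in this host, so keep the transfer and the 18°C expression, purify by the tag, and characterise the protein as usual.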